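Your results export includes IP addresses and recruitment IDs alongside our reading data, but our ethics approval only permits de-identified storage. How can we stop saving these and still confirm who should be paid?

Keep payment records separate from the reading data, and confirm participation with a completion code. The recruitment site already knows who took part, so it only needs evidence that each person finished. Show the code, or redirect to the completion link, after the results have uploaded. A code shared by everyone creates no link to individual responses and is usually sufficient.

Recruitment IDs usually arrive through a parameter in the study link or a question asking for the ID. Remove both, along with any script line that logs them, and check that the full URL isn't being saved. If you need to verify individual submissions, generate a random token for each session and keep the token and recruitment ID in a separate, restricted file that you delete after payment. The data remain linkable until then, so check that your approval allows this.

IP addresses are generally recorded by the server, so editing the experiment may not remove them. I can't confirm which controls your setup has, so look for an anonymous responses or IP logging setting, and otherwise ask the administrator to disable collection. Get written confirmation covering the database, access logs and backups, because hiding an export column doesn't stop storage. Hashed IPs can still count as identifiers. If collection can't be disabled, use an approved institutional server or request an amendment allowing brief retention.

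Pause recruitment until you've run a test session with a fake ID and searched the raw export for both that ID and your own IP address. Drop or coarsen calendar timestamps too, since they can be matched to the recruitment site's submission times. Your reading times only need the intervals.

For data already collected, restrict access and tell your ethics board promptly, as this may be a reportable deviation. Settle outstanding payments and assign random participant numbers before removing the identifiers, because your analysis script may rely on them to tell people apart. Then delete the identifiable copies, including those on the server, as the board directs.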